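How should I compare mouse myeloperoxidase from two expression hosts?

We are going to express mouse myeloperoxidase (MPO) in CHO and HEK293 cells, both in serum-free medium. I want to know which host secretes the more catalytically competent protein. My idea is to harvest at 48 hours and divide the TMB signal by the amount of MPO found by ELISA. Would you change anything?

Grow each host with and without catalase first, trying 0.5 µM renewed daily. Peroxide irreversibly and unevenly inactivates human MPO from HL60 and T47D, even in serum, while ELISA still counts it. Your system needs its own test.

Give every harvest 50 nM catalase, then immunocapture and wash before TMB. Assay catalase medium alone and spiked with purified enzyme to reveal background or carryover. If both conditions match purified enzyme, keep your medium. If both stay low, verify the catalase and increase it. If specific activity rises, use catalase throughout for both hosts.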